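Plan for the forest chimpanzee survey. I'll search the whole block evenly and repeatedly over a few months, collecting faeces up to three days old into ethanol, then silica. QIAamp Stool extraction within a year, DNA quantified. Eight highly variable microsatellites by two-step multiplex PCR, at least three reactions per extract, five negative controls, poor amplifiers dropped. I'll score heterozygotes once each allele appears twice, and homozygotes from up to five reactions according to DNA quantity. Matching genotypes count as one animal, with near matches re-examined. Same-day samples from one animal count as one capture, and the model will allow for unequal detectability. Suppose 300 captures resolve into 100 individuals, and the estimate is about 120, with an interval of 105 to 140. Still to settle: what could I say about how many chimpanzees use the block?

I could say that about 120 chimpanzees, plausibly 105 to 140, used the block during the survey, with 100 identified directly. This includes part-time users and probably misses infants, whose faeces are rarely found.

Could dropout or false alleles have split single animals into several? Errors would have to survive replicate PCRs, allele confirmation and the removal of poor extracts. Any survivor would usually differ at only one or two of eight loci, making it a near match that I would re-examine. One or two missed cases would barely shift the estimate. Even coverage, an average of three captures per animal and allowance for unequal detectability support reporting it as it stands.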